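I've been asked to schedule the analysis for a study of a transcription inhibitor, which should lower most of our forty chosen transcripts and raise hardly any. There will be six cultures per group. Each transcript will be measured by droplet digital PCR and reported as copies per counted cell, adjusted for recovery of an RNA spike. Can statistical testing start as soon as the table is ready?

Such a one-sided response makes me think of trouble with normalization. On arrays, RMA can leave an intensity-dependent skew that makes unchanged genes significant, probably in part because it forces unlike samples into one distribution.

For that to happen, though, each gene's reported value has to depend on what the other genes did. Here it doesn't. Each count comes from its own positive and negative droplets, and its denominator comes from cell number and added RNA. Thirty transcripts could collapse without altering the figures for the other ten. I'll book the ordinary tests on log counts, with FDR adjustment, for the day the table arrives.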